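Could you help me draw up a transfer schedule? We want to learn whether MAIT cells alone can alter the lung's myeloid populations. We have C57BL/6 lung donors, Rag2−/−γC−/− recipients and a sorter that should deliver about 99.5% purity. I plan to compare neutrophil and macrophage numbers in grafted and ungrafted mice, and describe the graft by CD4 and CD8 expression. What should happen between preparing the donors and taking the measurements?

Your schedule needs two early doses of anti-CD4 plus anti-CD8. Even at your purity, expect conventional T cells to form nearly a tenth of the graft within two weeks. Without removing them, you couldn't assign a myeloid change to MAIT cells.

You needn't give up your CD4 and CD8 analysis. After this course, conventional cells are undetectable, but the established MAIT population includes CD4+, CD8+ and double-negative cells, at much the same overall frequency.

Take the day of transfer as day 0.

- On day −7, expand donor MAIT cells with an intranasal dose of 10^6 CFU of BRD509, a Salmonella vaccine strain.
- On day 0, isolate lung cells and sort the live CD45+ CD3+ MR1–5-OP-RU tetramer+ population. Give each recipient 10^5 cells intravenously.
- On day 2, give 0.1 mg of anti-CD4 clone GK1.5 and 0.1 mg of anti-CD8 clone 53.762 intraperitoneally.
- On day 5 or 6, repeat both antibodies for the last time. It isn't established that the subsets are preserved under heavier or longer treatment.
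- On day 14, the graft has stabilised and measurements can begin.

Include ungrafted mice on the same antibody schedule, so that any effect of the injections on neutrophils or macrophages isn't credited to MAIT cells.

Before the main cohort, divide a single sort between recipients with and without antibodies. At day 14, verify that treatment has cleared tetramer-negative T cells, and compare the absolute size of each MAIT subset. Frequencies alone could miss a loss, as MAIT cells predominate in both groups. Should either coreceptor seem to have vanished, check whether residual antibody is blocking your stain.

Tighten the sort or improve depletion if conventional cells remain. If a subset shrinks, try modifying the dosing or describe the altered graft in your report. If neither occurs, run the myeloid comparison in treated mice and profile all three subsets.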